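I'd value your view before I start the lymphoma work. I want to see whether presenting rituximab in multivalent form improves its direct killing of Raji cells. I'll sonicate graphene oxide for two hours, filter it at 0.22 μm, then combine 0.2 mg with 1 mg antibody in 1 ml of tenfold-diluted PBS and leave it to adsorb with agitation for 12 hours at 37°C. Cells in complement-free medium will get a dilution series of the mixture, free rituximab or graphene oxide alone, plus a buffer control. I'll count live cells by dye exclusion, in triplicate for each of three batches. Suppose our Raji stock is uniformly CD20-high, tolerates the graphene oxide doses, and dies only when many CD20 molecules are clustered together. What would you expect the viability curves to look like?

If I imagine this failing with all the controls looking fine, I first suspect the adsorption step, because none of them shows that antibody on the sheets still binds CD20. Random attachment will bury or distort some binding sites. To abolish clustering, though, it would have to leave almost no sheets with several working arms. A sheet roughly 100 nm across can carry tens of antibodies, each with two arms, and the fivefold mass excess of antibody favours crowded packing over extensive flattening. Losing even half the sites should leave a strongly multivalent particle.

I next wonder about unadsorbed rituximab competing for CD20, especially if filtration removes some graphene oxide. Dispersed sheets can carry more than their own mass of protein, so I expect a substantial bound fraction, and multivalent attachment should outlast that of free antibody. Competition could weaken the effect, but erasing it would take very poor loading. Measuring the graphene oxide after filtration keeps that ratio honest.

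Finally, the complexes could agglutinate cells, making clumped survivors look like missing cells. That could exaggerate killing, although it would not explain a rise in dye-positive cells. I would disperse samples gently and record dead cells as well as live ones.

Given cells that die upon extensive CD20 clustering, I expect the mixture to produce a clear, dose-dependent fall in viability, levelling off as CD20 becomes saturated. Free rituximab should stay near the buffer control, with at most a slight decline, because bivalent binding clusters CD20 only modestly and complement is absent. Graphene oxide alone should give a flat curve. The midpoint and depth of the mixture's curve will need measuring and may vary between batches, but it should separate clearly from both controls.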